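Can more food produce fewer bacteria? Bifidobacteria living on a single milk sugar can reach their greatest density at a moderate concentration, and do worse on the richer ration customary in screening. The reason is unknown, but it can make a capable strain look mediocre.

Chemists meet something similar when they stop the fixative glutaraldehyde with lysine hydrochloride. A large excess forms the coloured product more slowly than a middling dose, probably because it brings salt along. No common mechanism is implied, but both responses rise and then fall.

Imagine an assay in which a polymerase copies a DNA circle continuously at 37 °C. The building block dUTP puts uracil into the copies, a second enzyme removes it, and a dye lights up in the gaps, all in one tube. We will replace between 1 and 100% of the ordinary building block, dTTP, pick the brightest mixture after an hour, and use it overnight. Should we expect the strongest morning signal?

This selection rewards whichever dose acts fastest, and a dose that forces a quick start may exceed what is best for the finished product. Like the sugar and the lysine, dUTP can be oversupplied, probably because dyes packed together dim one another. The pilot will favour a high fraction, and the morning signal is likely to fall short of what was possible.

Neither comparison tells us when to look. With lysine, waiting hides the penalty, whereas here waiting exposes it. High dUTP fractions lead for roughly 100 minutes, but those under about 2% are ultimately brighter.

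Those numbers come from just one template and dye, so let the pilot last all night. Try 0, 0.5, 1, 2, 10 and 100%, keeping the two building blocks' combined concentration fixed. Subtract the reading without dUTP, and select the mixture that is brightest in the morning.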